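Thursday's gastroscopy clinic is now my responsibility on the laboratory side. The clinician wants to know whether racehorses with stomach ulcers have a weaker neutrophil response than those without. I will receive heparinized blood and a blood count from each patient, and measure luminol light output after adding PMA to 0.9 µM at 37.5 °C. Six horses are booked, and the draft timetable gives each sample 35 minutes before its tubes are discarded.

A result from that timetable would understate the responses and could label a merely slow horse as suppressed. I expect equine blood to crest around 50–60 minutes in this assay, so I would be throwing tubes away while they were still getting brighter. Those slots only make sense for mammals that crest at 10–15 minutes.

Every sample gets at least 90 minutes instead. I cannot let blood queue, as it must be started within 30 minutes of the draw. I will overlap the runs, keeping stimulated tubes and buffer controls in a dark block at 37.5 °C and rotating each through the luminometer every five minutes.

The first few patients will be my check on the timing, which has little evidence behind it so far. Nothing gets discarded until the stimulated curve is heading down.

I am also fixing the main analysis now. I will model complete curves of light per neutrophil, with horse as a random intercept and autoregressive errors, and test age as a covariate. I will note lameness too, since it could be confused with an ulcer effect.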